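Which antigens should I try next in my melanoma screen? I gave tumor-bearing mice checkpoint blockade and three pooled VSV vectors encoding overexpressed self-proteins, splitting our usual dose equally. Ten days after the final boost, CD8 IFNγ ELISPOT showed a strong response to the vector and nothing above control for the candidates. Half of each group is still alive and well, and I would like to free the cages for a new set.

**Best answer:** Hold on to those mice, because your current three are still in the running. CD8 responses to VSV-delivered self-antigens can emerge well after the antiviral peak, and with a split dose, a good antigen can look exactly like control on day 10.

Repeat the ELISPOT around day 30 after the boost, at the same plating density, against control-vector mice harvested that day. Keep anything above those controls, and try the rest separately at full dose before replacing them. Late rises are not established for every model, but your remaining animals let you check yours.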